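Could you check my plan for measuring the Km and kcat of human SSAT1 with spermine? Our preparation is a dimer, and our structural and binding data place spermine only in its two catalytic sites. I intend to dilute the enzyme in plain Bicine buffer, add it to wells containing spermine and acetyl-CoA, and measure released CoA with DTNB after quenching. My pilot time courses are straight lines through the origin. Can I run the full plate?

Rates like yours come from CoA released by the enzyme in whatever state handling has left it. That matters for SpeG, which also binds polyamine at an allosteric site between subunits. It can look far less efficient unless it is diluted and pre-incubated with polyamine, then started with acetyl-CoA. Your enzyme binds spermine only at its catalytic sites, so it has no such site to fill beforehand. Run the plate as planned, adding enzyme last. Keep acetyl-CoA saturating and consumption near 10% or less, fit v = Vmax·S/(Km + S) against spermine concentration S, and divide Vmax by the active-site concentration.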